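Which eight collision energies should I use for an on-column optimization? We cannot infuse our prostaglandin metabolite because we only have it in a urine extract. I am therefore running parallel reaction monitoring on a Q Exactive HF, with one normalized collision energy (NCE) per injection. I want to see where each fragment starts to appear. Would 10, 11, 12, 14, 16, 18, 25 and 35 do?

Each injection records fragmentation at the energy actually applied, which may not follow your setting all the way down. On the HF, mediator spectra often barely change below about NCE 18, so six of your injections could be duplicates. Run 10, 18 and 20 first, comparing relative intensities across several scans per peak. If only 20 differs, continue with 22, 24, 27, 32 and 40. If all agree, search higher; if 10 and 18 differ, fill in between. The edge needs checking for each compound, and fitted predictions hold only above it.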